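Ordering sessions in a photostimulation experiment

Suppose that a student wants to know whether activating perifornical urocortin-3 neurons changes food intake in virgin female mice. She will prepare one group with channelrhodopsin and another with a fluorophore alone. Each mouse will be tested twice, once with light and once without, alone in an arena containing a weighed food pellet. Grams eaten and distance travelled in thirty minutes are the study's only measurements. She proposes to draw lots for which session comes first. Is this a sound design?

The design is sound, and the usual randomisation applies.

Session order does need special handling when these neurons are activated to suppress pup retrieval. A virgin female that first meets pups with the laser off goes on retrieving promptly under later stimulation, so a single baseline can hide a working manipulation. In that kind of experiment, females are kept pup-naive and receive light during their first encounter.

Here the mouse meets only a food pellet. Since the study measures feeding and locomotion and never presents pups, there is no first pup encounter to protect. Starting every animal with light would merely confound stimulation with the novelty of the arena.

The student should habituate the mice to the room and tether, then randomly assign half of each group to light first and half to darkness first. Time of day, access to food and session spacing should be held constant. She can then calculate each animal's light-minus-dark difference in intake and distance, and compare those differences between opsin and fluorophore groups. She should go ahead and randomise the order.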